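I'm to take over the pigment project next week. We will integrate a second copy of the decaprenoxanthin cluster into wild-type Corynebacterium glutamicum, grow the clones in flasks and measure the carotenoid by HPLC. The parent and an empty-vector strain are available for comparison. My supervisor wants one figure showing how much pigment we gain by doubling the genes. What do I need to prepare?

My new strain will have both more copies and a cluster in new surroundings. Neither comparison strain separates those changes. In Streptomyces, one relocated cluster can give the whole gain of a two-copy strain. Labs disagree on this, with relocation elsewhere merely restoring production, so I need to test my own organism.

I'll delete from the native locus everything the construct carries and confirm that the pigment disappears. Then I'll put the cluster, cloned from this same parent, at the same site in both parent and deletion strain. I'll verify copy number by qPCR and site by junction PCR.

Several independent empty-vector (E), relocated single-copy (R) and two-copy (D) clones will grow beside the parent, and I'll compare their distributions. If R matches E and D is higher, I can credit dosage. If R matches D above E, one relocated copy suffices. An intermediate R suggests that both contribute.

The figure should show D − R as the gain from keeping the native copy, so I'll start on the deletion first.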